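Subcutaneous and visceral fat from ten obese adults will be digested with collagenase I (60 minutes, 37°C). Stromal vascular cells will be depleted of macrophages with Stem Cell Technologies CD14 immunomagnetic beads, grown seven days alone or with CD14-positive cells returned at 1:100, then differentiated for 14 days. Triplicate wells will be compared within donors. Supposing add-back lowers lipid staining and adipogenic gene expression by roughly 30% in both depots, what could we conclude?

The returned CD14-positive cells do not become adipocytes, so they will dilute both lipid staining per cell and adipogenic transcripts in total RNA, even if they inhibit nothing. At 1:100, however, that dilution is about 1%. To explain a 30% fall, they would need to make up roughly a third of the final culture, an approximately fortyfold enrichment. Adipose macrophages divide little in culture, while the preadipocytes around them proliferate, so dilution cannot reasonably account for the result.

We will average the triplicates and analyze each depot as ten paired donor comparisons. Both arms come from the same digest and depleted fraction, so donor background and collagenase exposure are shared.

If the reduction is consistent across donors, we will conclude that a small number of adipose CD14-positive cells, predominantly macrophages, is sufficient to suppress adipogenic differentiation in culture. This would hold for both subcutaneous and visceral stromal cells from obese adults, with agreement between staining and gene expression indicating reduced differentiation as well as reduced lipid storage.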